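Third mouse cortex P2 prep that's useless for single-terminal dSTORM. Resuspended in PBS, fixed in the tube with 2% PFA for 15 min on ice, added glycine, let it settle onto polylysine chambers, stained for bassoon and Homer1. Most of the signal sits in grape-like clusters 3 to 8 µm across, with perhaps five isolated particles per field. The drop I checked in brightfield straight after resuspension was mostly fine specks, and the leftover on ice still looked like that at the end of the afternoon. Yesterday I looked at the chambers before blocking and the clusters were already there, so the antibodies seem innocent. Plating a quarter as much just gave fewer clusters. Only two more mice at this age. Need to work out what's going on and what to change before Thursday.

My best bet is the PFA, which clumps suspended synaptosomes even when brief, cold and followed by glycine, probably because it never fully quenches. The unfixed leftover stayed dispersed, and plating less gave fewer clusters, so they probably formed in the tube.

I'll fix in PBS with 2.5 mM EGS (ethylene glycol bis(succinimidyl succinate), fresh 100 mM stock in dry DMSO) for 10 minutes, avoiding Tris. Then I'll quench with 50 mM glycine for 30 minutes at 4°C and settle onto polylysine for an hour without spinning.

Alternatively, I'll dilute fresh P2 to roughly 10 to 50 µg/ml protein in cold PBS, settle it for 45 minutes at 4°C, rinse gently, then fix and quench in the chamber without letting it dry.

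On one mouse, I'll compare both at three dilutions, checking staining and brightfield dispersion against unfixed material. If that clumps only in the chamber, I'll suspect loose polylysine and rinse the coating harder. The fallback is clearing aggregates at 1,000 g for five minutes and plating the supernatant. Even unfixed particles stick together, so I'll minimize pelleting and delays, and check for false pairs by mixing separately dyed aliquots before processing. The second mouse waits until something works.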